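You might read "tenfold slower per pH unit" and decide that mild acid will preserve a water-sensitive polymer for months. Certain amine-bearing acrylates degrade far sooner than that rule for simple hydrolysis predicts, probably because neighbouring amino groups alter the local conditions.

Ecologists meet something similar when they water natural soil to the percentage that suits artificial soil. Their earthworms can go short, because finer pores hold the water back. Each recipe carries hidden properties of its original material. Now try this.

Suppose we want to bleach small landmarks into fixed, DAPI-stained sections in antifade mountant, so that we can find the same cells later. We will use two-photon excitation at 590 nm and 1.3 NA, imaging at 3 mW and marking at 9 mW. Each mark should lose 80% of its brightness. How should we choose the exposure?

We need to convert between settings, and a ready-made conversion assumes that our material responds like someone else's. Our tempting recipe says that bleaching goes as power cubed, so we'd cut the exposure 27-fold. We'd get faint marks.

That's because DAPI, under these conditions, has a bleaching exponent above 1 but no higher than 2. The evidence is thin, and the reason is unknown. Tripling power buys only 3–9 times the rate, so those marks would get at most a third of the exposure they need. Record decays on fresh nuclei at 9 mW itself, read off the time to 80% loss, and confirm a trial mark at 3 mW.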